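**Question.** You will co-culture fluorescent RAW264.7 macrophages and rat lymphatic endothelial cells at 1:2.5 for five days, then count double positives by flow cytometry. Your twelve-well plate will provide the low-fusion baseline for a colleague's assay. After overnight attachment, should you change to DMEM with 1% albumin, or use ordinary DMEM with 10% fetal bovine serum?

**Model answer.** One option keeps the cells comfortable throughout, and comfort can conceal a behaviour that emerges under stress. That misleads an experimenter when a low reading is taken as the limit of what cells can do. With this pair, serum-rich medium nearly abolishes the fusion signal, whereas withdrawal brings it out, possibly by mimicking stressed tissue. A test of capacity run in serum would therefore come out far too low.

This plate, however, is the baseline. It needs both cell types together for the full period with few hybrids forming. The albumin medium would push double positives towards 30% and erase the contrast that the colleague needs.

Choose ordinary DMEM with 10% serum and culture as usual. On day five, gate on live single cells and expect under 2% of those with the endothelial label to carry both colours.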